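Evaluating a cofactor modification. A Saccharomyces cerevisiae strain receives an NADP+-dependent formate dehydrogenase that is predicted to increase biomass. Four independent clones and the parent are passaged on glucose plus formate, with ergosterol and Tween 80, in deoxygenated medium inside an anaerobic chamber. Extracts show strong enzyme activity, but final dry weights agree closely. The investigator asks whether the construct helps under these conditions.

An active NADPH-supplying enzyme can conceal its benefit when cells grow in air. Formate inhibits respiration, electrons escape to oxygen, and the resulting damage may offset the gain. Reports of the effect vary among laboratories, so an aerobic strain should be checked against its parent with and without an antioxidant, alongside a measurement of reactive oxygen species.

These cultures, however, grow without oxygen. There is no aerobic respiration to inhibit and no oxygen to convert into superoxide. Antioxidant treatments are unnecessary, and the ordinary comparison is sound.

Calculate the engineered-to-parent dry weight ratio, with a confidence interval on the log scale and independent clones as replicates. If the interval excludes a worthwhile gain, report that the construct gives no useful improvement in this setting.

Then follow the usual diagnostic route. Measure formate consumption, since activity in an extract does not establish flux in a living cell. If flux is present, examine ATP supply, which commonly restricts fermentative biomass yield. Setting the construct aside is reasonable.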